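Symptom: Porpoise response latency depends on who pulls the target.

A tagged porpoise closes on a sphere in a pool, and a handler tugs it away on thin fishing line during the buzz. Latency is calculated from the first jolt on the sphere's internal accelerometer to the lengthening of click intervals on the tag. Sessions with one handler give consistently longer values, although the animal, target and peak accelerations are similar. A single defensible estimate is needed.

The likely cause is that the handlers leave different amounts of slack. The first jolt records the line straightening and the tie point swinging round, which hardly affect the echo. Range may not reverse for another 100 ms or so, and including that wait can double a latency.

To fix it, redefine zero acoustically.

1. Make an echogram by passing the tag audio through a 100–250 kHz filter and aligning the Hilbert envelopes on successive outgoing clicks.
2. Find the V where the sphere stops getting nearer and begins receding. Drop trials without a clear, sharp corner.
3. Recalculate every latency from that corner.
4. Compare the handlers' pull strengths using 500 ms of root-mean-square acceleration from the jolt, with gravity taken out.

Subtracting a constant cannot correct variable slack, and integrating acceleration is unreliable because the sensor tilts. Verify that echo level and slope stay nearly constant during the wait. If responses now fall at or before zero, also give timings from the trace's first bend, since the sphere starts travelling before it matches the porpoise's speed.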